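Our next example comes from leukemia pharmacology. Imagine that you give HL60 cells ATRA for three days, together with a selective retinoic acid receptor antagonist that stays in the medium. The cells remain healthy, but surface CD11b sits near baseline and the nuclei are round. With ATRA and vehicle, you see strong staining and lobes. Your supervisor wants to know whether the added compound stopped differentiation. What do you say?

You say yes, provided that the result repeats. Think about when you would have reason to hesitate. A prenylation inhibitor such as L-778,123, left in the culture, can keep CD11b off the surface and nuclei round while granulocytic genes switch on. The surface defect probably reflects disturbed vesicle traffic. In that setting, you would judge by mRNA and confirm by washing the drug out after a day.

Now look at what we actually added. This compound competes with ATRA at the receptor that starts the transcriptional program. Its action gives us no reason to suspect the machinery that carries proteins to the membrane. Low staining and round nuclei are just what you expect when the instruction to differentiate never gets through.

So use the standard analysis. Gate on live single cells, set the positive boundary with your staining control, and compare CD11b across untreated, antagonist-only, ATRA and combination cultures. Score the slides blind, repeat on independent days, and report that the antagonist inhibits ATRA-induced differentiation.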